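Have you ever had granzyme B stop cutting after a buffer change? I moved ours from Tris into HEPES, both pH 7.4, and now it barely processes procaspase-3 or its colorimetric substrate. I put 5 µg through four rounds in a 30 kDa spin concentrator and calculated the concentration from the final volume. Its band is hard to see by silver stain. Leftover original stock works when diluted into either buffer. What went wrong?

You almost certainly lost the enzyme in the concentrator. Granzyme B is roughly 27 to 32 kDa, so it can pass through a 30 kDa membrane, and 5 µg easily adsorbs over four rounds. The faint band fits, and your original stock working in both buffers clears HEPES.

If you kept the flow-throughs, test them with the colorimetric substrate. Activity there means passage, while none suggests adsorption or excessive dilution.

Next time, simply dilute the stock into HEPES assay buffer. If the Tris must go, use one pass through a 7 kDa spin desalting column, with low-binding tubes and 0.01% Tween 20 or 0.1 mg/mL BSA if your experiment allows. Measure recovery by activity against the original stock, since calculating from volume assumes nothing was lost.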